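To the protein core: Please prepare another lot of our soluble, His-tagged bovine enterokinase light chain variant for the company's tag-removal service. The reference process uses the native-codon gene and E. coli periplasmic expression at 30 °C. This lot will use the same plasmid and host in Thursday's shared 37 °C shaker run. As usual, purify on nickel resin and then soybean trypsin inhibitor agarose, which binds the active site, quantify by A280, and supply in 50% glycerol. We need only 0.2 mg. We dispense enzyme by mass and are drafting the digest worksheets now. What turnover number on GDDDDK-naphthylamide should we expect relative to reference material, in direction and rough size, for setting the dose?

The case for expecting an unchanged turnover number is that the sequence is identical and the inhibitor column selects folded enzyme. On that argument, expression at 37 °C costs only yield, which hardly matters for 0.2 mg. The weak point is the assumption that everything eluted from that column is equally active.

Several sources of low activity per milligram can be dismissed. Host proteins and gross aggregates would inflate A280, but two affinity steps should remove most of them. The extinction coefficient is unchanged, and glycerol is common to both lots. Native codons are also common to both, so they introduce no separate difference.

Subtle misfolding is not excluded. This protease must form several disulfides in the periplasm and insert its correctly processed amino terminus to organise the catalytic site. Faster synthesis and less stable folding intermediates at 37 °C work against that. Soybean trypsin inhibitor selects for binding, which does not require efficient catalysis, and a tight protein ligand can pull an imperfect site into shape when a small substrate cannot. Impaired molecules could therefore survive purification, count fully by A280 and turn over GDDDDK-naphthylamide slowly.

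The column should limit the damage, making a tenfold loss unlikely, and a sufficiently stable variant might escape it altogether. However, no stability figure is supplied, and there is little reason to expect improvement. Because dispensing is by mass, any deficit passes straight into customers' digests.

Expect a lower apparent turnover number, roughly half the reference, and draft the worksheets at twice the usual enzyme mass. This is a folding risk rather than a demonstrated defect: I am moderately confident of the direction and less sure of the size. Before releasing the worksheets, assay the lot beside reference material on GDDDDK-naphthylamide and correct the dose by the measured ratio.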